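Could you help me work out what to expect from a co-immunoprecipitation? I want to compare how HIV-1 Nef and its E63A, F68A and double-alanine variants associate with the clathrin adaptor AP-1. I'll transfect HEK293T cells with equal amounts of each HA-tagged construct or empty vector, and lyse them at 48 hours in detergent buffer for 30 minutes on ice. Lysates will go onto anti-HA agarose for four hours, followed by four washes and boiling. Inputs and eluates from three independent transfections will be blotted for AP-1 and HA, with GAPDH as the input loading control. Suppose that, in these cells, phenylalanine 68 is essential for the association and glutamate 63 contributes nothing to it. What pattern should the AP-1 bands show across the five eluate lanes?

Picture a Nef molecule at 48 hours, anchored to membranes by its myristate and exchanging contacts with AP-1 around the trans-Golgi network and endosomes. At lysis, its membrane dissolves and its partners are diluted. It then spends four hours on beads and passes through four washes, during which any AP-1 that lets go is unlikely to return.

That makes dissociation the first concern. You will probably recover only a small fraction of the cellular AP-1, but cold buffer slows the loss, and abundant Nef concentrated on the beads favours rebinding during the incubation. Losses would have to push the wild-type signal down to background to erase the comparison, and a modest band is more likely. Because glutamate 63 contributes nothing under your assumption, E63A should survive the handling as well as wild type. Washing also gives the F68A proteins no way to regain an association they lack.

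The other concern is that equal DNA need not give equal Nef, since a variant could be degraded faster during those two days. It would take a severalfold shortfall to mimic loss of binding. These substitutions lie in the flexible region just ahead of the folded core, so gross destabilisation is unlikely, and your HA input and eluate blots would reveal a shortfall directly.

You should therefore see no AP-1, or only faint bead background, with empty vector, a clear band with wild-type Nef, and a band of about the same strength with E63A. F68A and the double variant should both fall to about the empty-vector level, with no further reduction in the double. AP-1 and GAPDH should be similar across all five inputs, and HA should appear in the four Nef eluates. When quantifying, subtract the empty-vector background and normalise AP-1 to the HA recovered in each lane.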